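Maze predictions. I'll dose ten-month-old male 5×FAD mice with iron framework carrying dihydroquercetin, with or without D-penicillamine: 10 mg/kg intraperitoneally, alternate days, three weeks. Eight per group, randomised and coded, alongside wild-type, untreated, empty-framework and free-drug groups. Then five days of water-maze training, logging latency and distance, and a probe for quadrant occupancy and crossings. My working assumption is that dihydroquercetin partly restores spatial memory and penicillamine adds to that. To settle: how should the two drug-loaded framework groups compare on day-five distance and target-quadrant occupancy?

Your ten-month-old 5×FAD mice may swim more slowly than wild types, and treatment could alter speed too. That would matter for latency, since a mouse swimming 20% slower takes 25% longer over the same route. But you're comparing distance and quadrant occupancy, which are much less sensitive to speed, between groups of the same genotype. To distort those, penicillamine would have to cause substantial floating, wall-hugging or difficulty swimming. That seems unlikely at this dose, and your tracks would show it.

I also considered whether adding penicillamine displaces dihydroquercetin from the framework, so that equal particle masses deliver different doses. The loss would have to be large enough to cancel penicillamine's assumed benefit. Nothing you describe suggests that, and your loading figures will tell you.

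On your working assumption, the framework carrying both drugs should give the shorter day-five distance and the higher target-quadrant occupancy. The dihydroquercetin-only framework should fall between that group and the untreated or empty-framework mice on both measures. I'd expect both loaded groups to spend more than the chance level of 25% in the target quadrant, with the combination closer to wild type, though not necessarily reaching it. Platform crossings should follow the same order more noisily. Your assumption fixes the direction of the difference but not its size, so the two loaded groups may well overlap.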